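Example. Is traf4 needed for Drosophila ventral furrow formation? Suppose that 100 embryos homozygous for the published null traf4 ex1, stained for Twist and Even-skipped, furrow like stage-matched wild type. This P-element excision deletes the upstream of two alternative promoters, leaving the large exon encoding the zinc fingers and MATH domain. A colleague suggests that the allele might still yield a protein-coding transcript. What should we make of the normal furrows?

Your normal furrows only test the requirement for Traf4 if these embryos lack its activity. The excision removes one promoter but leaves the other, along with the exon encoding the zinc fingers and MATH domain. That provides a direct route to a protein with its main interaction domains intact, so your colleague's concern is substantial. The downstream promoter need only supply enough in the early mesoderm, and the allele could behave as a null in another tissue while doing so. Normal Twist and Even-skipped staining cannot tell you whether this happens. Maternal product might also mask a requirement, but that is secondary until the allele itself is established.

I would conclude only that ex1 homozygotes furrow normally. The allele is probably not a complete null, and whether traf4 is needed remains open. Probe the retained exon by in situ hybridisation in genotyped homozygotes, looking for ventral zygotic expression, and use RT-PCR or 5′ RACE to check for a downstream transcript with an intact reading frame. Then repeat the furrow scoring, including its timing, with a deletion of the shared coding exon. If those embryos also look normal, remove the maternal contribution before calling the gene dispensable.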